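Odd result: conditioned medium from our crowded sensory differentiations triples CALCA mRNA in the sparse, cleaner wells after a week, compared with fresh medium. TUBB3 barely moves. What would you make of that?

My best guess is that the crowded cultures, possibly their non-neuronal cells, secrete something that promotes a peptidergic program. Flat TUBB3 suggests more CALCA per neuron or more CGRP-positive neurons, rather than more neurons overall.

1. A secreted factor is likeliest. In trigeminal placode differentiations, the surrounding flat cells appear to sustain peptidergic fate, so cleaner wells can lose CGRP. Their signal is unidentified, and this isn't established for neural crest protocols. Activin or BMPs are good candidates, as both induce CGRP in sensory neurons, and so is NGF if yours isn't already saturating.
2. Spent medium could raise CALCA through acidity or stress, or because something inhibitory has been used up. Match pH and replenish glucose and supplements.
3. The transcript might be calcitonin, which CALCA also encodes. Check that your primers are specific for the CGRP splice form.

I'd next compare fresh medium, medium incubated without cells, replenished conditioned medium, and both fractions from a 3 kDa spin filter, with the retained fraction added to fresh medium. Activity in that fraction which disappears on heating points to a protein.

If so, try blocking it with follistatin, noggin or anti-NGF, and see whether activin A or BMP4 at 10 to 20 ng/mL mimics it. Use three independent differentiations, and stain for CGRP with peripherin to distinguish more positive neurons from brighter ones.

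Freeze aliquots of one large filtered batch now. Even if you never identify the factor, a 1:1 mix with fresh medium could be a useful maturation supplement. If you use placodes, also try replating them with their flat cells around day 15. Compare inflammatory soup-evoked CGRP release by ELISA once mature, since expression alone doesn't guarantee it.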